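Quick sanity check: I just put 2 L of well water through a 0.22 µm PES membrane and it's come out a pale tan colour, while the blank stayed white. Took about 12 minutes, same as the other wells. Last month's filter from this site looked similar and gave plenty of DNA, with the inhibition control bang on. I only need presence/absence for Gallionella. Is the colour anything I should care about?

No, carry on and extract as usual. Pale tan is most likely a little iron oxide or fine sediment, which is common in well water and unsurprising where Gallionella might live. Your blank is clean, the flow was normal, and a similar filter worked well last month.

Keep the tan material in the extraction, because the cells and their stalks are often associated with the iron, and run your usual inhibition control. If that comes up late, repeat the PCR with a tenfold dilution before calling a negative. If you aren't extracting today, freeze the filter at -20 °C or below.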